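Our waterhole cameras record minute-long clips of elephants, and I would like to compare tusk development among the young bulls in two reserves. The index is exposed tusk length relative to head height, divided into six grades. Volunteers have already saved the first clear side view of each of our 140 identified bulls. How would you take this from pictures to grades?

Go back to the clips before grading anyone. A tusk can point partly toward the lens while the head looks nicely in profile, and the resulting foreshortening pushes bulls into lower grades. Neighboring frames reveal what an isolated picture hides.

Step through each bull's head movements and take your index where the tusk runs most directly across the line of sight. Grade some volunteer pictures too, separately for each reserve, since the error's size is untested here. If only a picture survives, combine adjacent grades and warn that development is probably understated.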